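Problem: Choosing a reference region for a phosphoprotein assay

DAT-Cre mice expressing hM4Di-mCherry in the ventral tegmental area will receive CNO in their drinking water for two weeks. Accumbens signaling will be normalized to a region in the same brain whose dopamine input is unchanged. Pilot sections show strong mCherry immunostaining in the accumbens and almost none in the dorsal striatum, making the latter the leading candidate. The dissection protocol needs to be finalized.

Choosing the dorsal striatum now could put a treatment effect in your denominator and mask an accumbens change. Faint fusion staining means little detectable receptor, yet axons there may still lose output when their cell bodies are inhibited.

Select candidates using unfused mCherry in mice with comparable vectors, injections, expression times and cell-body labeling. Stain and image both groups identically, and regard every region reached by either label as potentially affected. Before accepting a reference, measure its dopamine release with and without CNO. Meanwhile, plan to compare each region separately against control animals.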